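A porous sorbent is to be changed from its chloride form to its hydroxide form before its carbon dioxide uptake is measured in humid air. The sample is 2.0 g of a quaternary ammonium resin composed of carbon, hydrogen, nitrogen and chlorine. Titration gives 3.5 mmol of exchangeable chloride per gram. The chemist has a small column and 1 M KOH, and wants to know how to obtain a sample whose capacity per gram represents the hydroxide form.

Use the KOH, in excess, and wash the resin thoroughly afterward. The justification follows from how a capacity is obtained.

1. The instrument reports gas taken up divided by total sample mass. If the sorbent has capacity q and an inactive solid makes up a mass fraction w, the observed capacity is approximately q(1 − w).

2. The choice of base therefore matters if it creates such a solid. This can happen with Co2Cl2(bbta), where concentrated hydroxide probably removes cobalt from the linker and leaves Co(OH)2. A chloride assay would not reveal it.

3. Limiting that reaction calls for dilute hydroxide with a large reserve. For a weak base, [OH⁻] ≈ √(Kb × C), so 1 M ammonia, with Kb = 1.8 × 10⁻⁵, supplies about 4 mM. Hence the cobalt framework gets three day-long, room-temperature soaks in fresh 1 M aqueous ammonia at 1 mL per mg. Findings on that route are inconsistent between labs, and its product should be checked by diffraction and elemental analysis.

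4. This resin contains only carbon, hydrogen, nitrogen and chlorine. It cannot shed a metal hydroxide, so that contribution to w is zero. What remains is an ordinary ion-exchange equilibrium, which a high hydroxide concentration pushes in the desired direction.

5. The sample holds 2.0 g × 3.5 mmol/g = 7.0 mmol of chloride. Such resins generally prefer chloride to hydroxide, so begin with a twentyfold excess, or 140 mL of 1 M KOH.

6. Swell the resin in water and pass the base through slowly at room temperature. Acidify a little effluent with nitric acid and add silver nitrate. Supply more base until this test shows no cloudiness.

7. Rinse with CO2-free water to neutrality, because leftover KOH would also capture carbon dioxide. Keep the resin moist and sealed, determine dry mass on a separate portion, and measure uptake as planned.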